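Dear student,

Molecules don't stop changing when we put the tube down. Respiratory syncytial virus kept as an antigen shows this well. Within days in the refrigerator, most of its fusion protein can refold irreversibly. Antibodies against the original shape then find little, although those recognising both shapes still bind.

Concentrated oxygen-bound haemoglobin can likewise lose its ability to bind a partner during overnight dialysis without a reducing agent, probably because it generates reactive oxygen that damages its own surface. In each case, one form dwindles during the wait and another takes its place. Now consider your plan.

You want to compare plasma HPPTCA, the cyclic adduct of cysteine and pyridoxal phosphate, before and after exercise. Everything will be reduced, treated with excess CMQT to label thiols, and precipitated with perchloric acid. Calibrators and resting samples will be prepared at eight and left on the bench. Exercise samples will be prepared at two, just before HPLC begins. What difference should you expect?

Your two sets will spend unequal times in a mixture that can still react. The morning tubes resemble the stored antigen or dialysed haemoglobin, and the afternoon tubes the fresh material. But those workers need the original form, whereas your detector sees a product. HPPTCA is known to acquire its label slowly after acidification, probably as its ring opens. Expect the exercise samples to read low, suggesting a fall even if there is none. Cysteine will hardly shift, so it won't alert you.

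You therefore need to let the reaction finish. The peak takes about five hours at room temperature to develop and is then steady for at least two days. After adding acid, give all tubes those five hours, without cooling them, neutralising them or removing CMQT. Spin them down afterwards, and run both sets with the calibrators the following morning.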